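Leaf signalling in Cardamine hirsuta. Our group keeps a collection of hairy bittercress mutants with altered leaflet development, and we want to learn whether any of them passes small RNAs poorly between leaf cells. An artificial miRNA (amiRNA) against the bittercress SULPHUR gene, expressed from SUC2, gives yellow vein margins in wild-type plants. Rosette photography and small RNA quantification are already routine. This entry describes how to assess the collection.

The amiRNA is being made in companion cells, right beside the sieve elements. It can enter the phloem, mostly through primary plasmodesmata, and unload in young leaves, so yellow margins may persist in mutants with defective secondary plasmodesmata. Changing the source tissue matters more than anything else below. The evidence comes from a few Arabidopsis mutants, so validation in bittercress is essential.

1. Express the amiRNA from ATML1, and confirm that the promoter is epidermis-specific here. The epidermis has little chlorophyll, so bleaching requires movement through secondary plasmodesmata into mesophyll.
2. Compare several single-locus lines, and keep a fertile one with pale blades and green veins. Higher doses increase stunting as well as bleaching.
3. Express tagged P19 from a mesophyll promoter such as CA1. It captures arriving duplexes and should reduce bleaching, while a binding-defective version should not.
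4. Cross in the mutations and measure chlorotic area divided by total rosette area at equal reporter dose. Look for partial regreening, since redundancy and lethality make full suppression unlikely.
5. Measure SULPHUR mRNA in isolated epidermis and whole leaves. Ideally only the whole-leaf value rises. Require unchanged AGO1 loading, because faulty silencing also restores colour.
6. Compare the mesophyll/epidermis amiRNA ratio with the parent's before dropping any mutant with less amiRNA. A lower ratio suggests impaired movement despite the lower abundance. Include a hemizygous reporter to show what reduced dose alone does.
7. Immunoprecipitate mesophyll P19 and normalise captured amiRNA to miR159. A decrease shows that less RNA physically arrives.
8. Follow carboxyfluorescein from the upper to the lower leaf surface, since the defect may affect general trafficking.
9. Count plasmodesmata between layers, because counts within a layer mix primary and secondary channels.
10. Retain candidates with normal graft or root movement, as a defect can be confined to one interface.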